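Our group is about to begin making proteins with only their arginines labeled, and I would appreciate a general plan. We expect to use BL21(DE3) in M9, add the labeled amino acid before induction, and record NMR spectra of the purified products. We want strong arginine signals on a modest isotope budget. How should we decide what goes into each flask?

Signals in these spectra come from the added arginine that reaches the protein, where it competes with the unlabeled arginine the cells make. It is tempting to assume that half the dose gives half the signal. For ubiquitin, however, incorporation is low up to about 40 mg/L, then climbs steeply to label most residues at 80–120 mg/L. The cause is unsettled. Other proteins may behave differently, and findings vary between labs, so check each system.

Begin at 80–120 mg/L of free arginine, weighing 1.2 times as much for the hydrochloride. A reasonable schedule is to add it at an OD600 around 0.6, give 1 mM IPTG half an hour later, and express for three hours.

Before a large batch, compare small cultures at 0, 40, 80 and 120 mg/L by mass spectrometry of arginine-containing peptides, allowing for any 15N in the medium. When money is tight, try reducing culture volume first, at the cost of some protein. Keep the high concentration unless your own curve shows that less is enough.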